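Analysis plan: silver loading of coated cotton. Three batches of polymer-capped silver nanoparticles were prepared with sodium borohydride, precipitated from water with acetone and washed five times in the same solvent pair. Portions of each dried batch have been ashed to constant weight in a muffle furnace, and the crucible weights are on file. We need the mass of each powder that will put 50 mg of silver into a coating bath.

An ash weight includes everything that survives the furnace, so it sets only an upper bound on silver. Borohydride becomes sodium borate, which acetone can precipitate with the particles at every wash. Heating dehydrates this salt but leaves it in the crucible. Bath recipes will therefore rest on a direct assay.

1. We will digest a weighed portion of each batch in nitric acid and determine its silver fraction, w, by atomic absorption.

2. Each bath will receive 50/w mg of powder.

3. We will compare w with the ash fraction. Agreement will support treating that batch's ash as silver. A lower w will prompt boron and sodium analysis, along with copper-source X-ray diffraction to look for borate reflections below 38° 2θ.

4. If the salt must be removed, we will dialyze against water and repeat the assay.

Ash-based doses could fall short by a tenth or more. Evidence on the size of this error is thin, so we will measure each batch and apply no standard correction.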